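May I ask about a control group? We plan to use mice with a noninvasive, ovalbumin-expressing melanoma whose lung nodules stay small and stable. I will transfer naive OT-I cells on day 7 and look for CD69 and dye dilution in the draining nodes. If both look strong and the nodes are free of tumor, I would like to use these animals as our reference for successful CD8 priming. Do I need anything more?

Yes, you need IFNγ, because CD69 and division show recognition without proving function. Even stable lung nodules with clean nodes can activate CD8 cells yet yield few IFNγ producers. This differs between labs, so check your line.

Keep day 7 and add a day 1 transfer as a positive control, though it cannot stand in for established tumors. Five days after each transfer, restimulate with peptide and measure IFNγ alongside division. If both groups produce it well, use your reference. If day 7 cells divide but make little, treat their priming as defective.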